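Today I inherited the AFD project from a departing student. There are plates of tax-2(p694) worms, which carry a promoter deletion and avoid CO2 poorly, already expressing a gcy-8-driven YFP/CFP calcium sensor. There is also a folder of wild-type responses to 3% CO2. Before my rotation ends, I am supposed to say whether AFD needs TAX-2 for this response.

First I must cross that sensor into the null, tax-2(ot25), and image both alleles. Poor avoidance doesn't make p694 null in AFD: it enhances the late rise that ot25 lacks.

Neither erases everything, so I'll score the dip, late rise and removal spike individually as (Rf − R0)/R0, comparing each phase's ratio with the ratio before its gas switch.

The null turns down gcy-8, so I'll genotype faint worms, expose longer and match control settings. Before writing "absent," I'll check that a normal change would stand above the noise.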